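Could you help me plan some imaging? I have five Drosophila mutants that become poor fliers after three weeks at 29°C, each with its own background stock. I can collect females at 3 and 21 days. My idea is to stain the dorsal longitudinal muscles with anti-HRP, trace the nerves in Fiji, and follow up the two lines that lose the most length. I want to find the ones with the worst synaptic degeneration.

Rank your lines by the loss of Synapsin and dPak from their boutons. Co-stain for both, pick boutons with only HRP displayed, and compute 100 × positive boutons / all boutons for each marker, holding cutoffs at values set in young controls. Pursue the lines whose decline most exceeds their own background's, testing the genotype-by-age interaction.

Ranking by shrinkage could miss all five. Membrane stays HRP-positive after synapses deteriorate, and failing arbors frequently lengthen or stay the same size. Keep your tracings as a secondary measure, tested in both directions, and never drop a line because it grew.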